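Antibody fragments cling to single subunits in the micrographs, while the three-subunit assemblies of HIV envelope protein lie bare. I would have guessed that binding breaks the assembly. More probably, neighbouring subunits cover the site when the assembly is closed, since a more open version can be seen bound and intact.

What I take from this reading is that the same material can offer or withhold a site depending on its arrangement. Less binding needn't mean less target.

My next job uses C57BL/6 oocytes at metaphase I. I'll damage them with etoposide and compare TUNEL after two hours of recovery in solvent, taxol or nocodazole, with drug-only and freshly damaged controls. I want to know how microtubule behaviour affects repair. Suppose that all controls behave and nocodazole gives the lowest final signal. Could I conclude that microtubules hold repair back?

My probe is the TUNEL enzyme, its sites are DNA ends, and the assembly around them is the bivalent. If one treatment rearranges bivalents so as to shelter the ends, I'll undercount there and might rank the worst repair as the best.

The analogy can't tell me which treatment does that, but it is known that damaged bivalents become disorganised during recovery without microtubules, whereas taxol reduces the disruption. TUNEL in nocodazole can fall below the repairing controls while damage persists. Good controls wouldn't rescue my conclusion, because the disorganisation needs both damage and time without a spindle.

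So I would report the drop as probable under-detection. I have no established way to reopen a bivalent, so I'll reserve oocytes from every group for comet assays. I'll also score cruciform shape and the cohesin and condensin axes, using SMC3 and SMC4, before looking at intensity. I'll claim better repair only if the comets show it too.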